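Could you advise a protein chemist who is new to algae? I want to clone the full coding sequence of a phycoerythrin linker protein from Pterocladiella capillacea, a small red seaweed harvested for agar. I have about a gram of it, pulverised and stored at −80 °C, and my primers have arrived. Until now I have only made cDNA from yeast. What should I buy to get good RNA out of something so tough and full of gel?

Buy an ordinary guanidine-based plant RNA kit with silica columns. Vortex 150–200 mg of frozen powder directly in lysis buffer, centrifuge, mix the clear supernatant with ethanol, and bind, wash and elute without delay.

The gel alone does not justify a specialist kit or CTAB with lithium chloride, whose benefit is chiefly for phenolic-laden brown seaweeds. For agar reds, columns tend to recover at least four times what CTAB does and preserve transcripts better.

Your species may differ, so try three portions and look for a 28S/18S ratio of 1.0 or above.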